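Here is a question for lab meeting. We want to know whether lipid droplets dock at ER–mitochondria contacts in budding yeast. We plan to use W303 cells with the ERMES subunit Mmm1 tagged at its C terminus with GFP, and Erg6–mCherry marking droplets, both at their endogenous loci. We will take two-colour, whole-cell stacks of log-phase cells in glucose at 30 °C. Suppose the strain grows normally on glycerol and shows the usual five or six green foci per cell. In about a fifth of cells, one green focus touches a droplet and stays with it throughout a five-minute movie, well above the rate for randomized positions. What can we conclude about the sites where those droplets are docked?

Let us begin with the numbers. One focus in a fifth of cells, with five or six foci per cell, is about 4% of all green foci. Any conclusion therefore concerns a small, specially selected minority.

Is their association with droplets real? A yeast cell is crowded, and light microscopy blurs gaps of a couple of hundred nanometres. However, five minutes together, well above the randomized rate, argues against passing encounters. Bleed-through is unlikely, since it should make all similarly bright droplets green. Erg6 also occurs in the ER, but bright, discrete bodies are reasonably read as droplets. Normal growth on glycerol and the usual focus count argue against a seriously damaging tag.

Now consider what produces a green spot. It is a cluster of Mmm1, a protein anchored in the ER membrane. We call it an ER–mitochondria contact because Mmm1 normally clusters with its ERMES partners on mitochondria. Yet neither of your colours shows a mitochondrion. Mmm1 gathered at an ER–droplet junction, with no mitochondrion present, would give the same picture and could be just as persistent.

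For a randomly chosen focus, I would hardly worry about that. Here, though, you have chosen the few foci beside another ER-associated organelle, and Mmm1 has a lipid-binding domain that might operate there. If 96% of foci were ordinary ERMES and these were something else, both glycerol growth and the focus count would look normal. Those controls cannot identify the particular spots you care about. A separate pool of Mmm1 is only a possibility, but the presence of mitochondria is the very claim you want to make.

You can conclude with reasonable confidence that some droplets stay beside Mmm1-containing ER sites, but you have not yet shown that those sites are ER–mitochondria contacts. Repeat the movies with a blue mitochondrial matrix marker, and score whether the droplet-associated foci remain on mitochondria as consistently as the other foci in the same cells. I am sure the present two colours cannot settle that point.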